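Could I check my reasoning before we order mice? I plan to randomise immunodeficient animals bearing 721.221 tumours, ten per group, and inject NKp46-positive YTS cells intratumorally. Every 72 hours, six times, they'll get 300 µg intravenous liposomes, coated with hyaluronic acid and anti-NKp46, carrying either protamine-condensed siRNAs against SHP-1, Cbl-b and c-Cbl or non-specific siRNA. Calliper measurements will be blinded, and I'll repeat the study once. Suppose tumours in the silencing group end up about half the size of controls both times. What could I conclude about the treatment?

You could conclude that the three-siRNA treatment reproducibly restrains 721.221 tumour growth in mice given YTS cells, provided the difference is clear against the scatter between animals. I wondered whether the liposomes, antibody or protamine could explain it, perhaps by triggering NKp46, but both groups receive those, along with the same cells and RNA load. Randomisation, blinding and the repeat make bias or chance unlikely. The natural explanation is that removing three inhibitory regulators makes the YTS cells better killers, and knockdown and degranulation measurements in recovered cells would support that mechanism. Your result would apply to the combination, without ranking the three targets. I'd order the mice.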